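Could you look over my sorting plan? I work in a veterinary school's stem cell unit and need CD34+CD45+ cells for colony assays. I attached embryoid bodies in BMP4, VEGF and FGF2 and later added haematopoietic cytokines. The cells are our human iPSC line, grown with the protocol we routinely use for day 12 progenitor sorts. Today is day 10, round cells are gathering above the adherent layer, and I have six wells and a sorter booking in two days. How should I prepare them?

A hasty sort would let dead cells and doublets into the double-positive gate and make your colony frequency look too low. Put your effort into sample preparation, and keep the day 12 booking.

That date would be a concern with dog iPSCs in a similar attached embryoid body culture. There, CD34+CD45+ cells appear around days 6–7 and can vanish by day 9, even as floating cells increase. Borrowing a human schedule can therefore miss them. You are using a human line with its own established schedule, so nothing is being borrowed and you need no earlier harvest.

1. Collect the fractions your protocol normally uses, handle them gently and pass them through a strainer.
2. Count viable cells, then stain for CD34 and CD45 and add a viability dye.
3. Set compensation with single stains and gates with fluorescence-minus-one controls.
4. Sort live, single, double-positive cells into cold medium, and rerun a little to check purity.
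5. Plate a known number in methylcellulose and score colonies after 14 days.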